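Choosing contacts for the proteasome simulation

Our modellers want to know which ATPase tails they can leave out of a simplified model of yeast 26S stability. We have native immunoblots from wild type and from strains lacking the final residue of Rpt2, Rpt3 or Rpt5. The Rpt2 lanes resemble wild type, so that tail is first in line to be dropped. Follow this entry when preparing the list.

Dropping Rpt2 now would discard a real contact, because its one-residue truncation hides its contribution.

1. Delete all three residues of each HbYX motif. The strains remain viable, with enough 26S to test.
2. Treat extracts containing 1 mM ATP and 5 mM magnesium chloride with 0, 0.1 and 1 µM Nas6, which dissociates weakened proteasomes.
3. Keep any tail whose deletion lets Nas6 deplete doubly capped particles and increase free regulatory particle. Expect Rpt2 to respond least, but assign no binding energy from these qualitative blots.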